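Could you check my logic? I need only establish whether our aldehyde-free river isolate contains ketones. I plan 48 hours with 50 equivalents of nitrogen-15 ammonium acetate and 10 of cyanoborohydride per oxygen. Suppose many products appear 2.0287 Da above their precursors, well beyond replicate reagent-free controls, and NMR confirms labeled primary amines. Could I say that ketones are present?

Your conditions are forceful, and treatments can backfire past their optimum. Spinning blood too hard, for example, slightly raises a plasma lipid reading that moderate spinning lowers, possibly by squeezing red cells. Your dose will probably cost you too, since river material gives about half the nitrogen-containing signal at 50/10 that it gives at 10/2, for unknown reasons.

To mislead you, however, that shortfall would have to feed into an abundance estimate or a claim of absence. You are asking only about presence, and reduced labeling cannot explain away confirmed products. With aldehydes excluded, those amines identify ketones. Run it as planned and, given that result, report that ketones are present.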